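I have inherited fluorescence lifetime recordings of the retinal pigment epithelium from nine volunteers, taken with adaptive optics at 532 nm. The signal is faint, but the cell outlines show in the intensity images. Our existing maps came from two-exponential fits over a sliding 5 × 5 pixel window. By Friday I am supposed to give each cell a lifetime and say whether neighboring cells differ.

Each window holds few photons, so I should sum the raw histograms within each complete cell, leaving out its one-pixel border. For cells with at least 300 photons, I will fit two exponentials by maximum likelihood and take τm = a₁τ₁ + a₂τ₂, with a₁ + a₂ = 1.

I should expect longer values than our maps show, even if both fits look good. Sparse histograms may underrepresent the slow tail, although that explanation is untested and other labs' results are mixed. Because the offset can depend on counts and fitting method, I need paired differences from our own recordings. I will also thin the cell histograms randomly to window-level counts to see whether τm falls, and try a Bayesian refit.

Ranking neighbors by τ₂ is tempting, but single components repeat poorly even after pooling. I will compare cells by their phasor coordinates, g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where h(t) is the cell's histogram and ω is 2π times the laser repetition rate.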